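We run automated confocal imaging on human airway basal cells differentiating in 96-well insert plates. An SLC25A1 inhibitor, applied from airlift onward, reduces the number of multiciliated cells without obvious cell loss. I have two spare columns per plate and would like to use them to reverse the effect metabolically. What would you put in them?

Fill both with inhibitor-treated cells expressing SLC13A5, and add citrate to one. The transporter admits citrate, which basal cells otherwise barely take up. Confirm entry in spare wells, then compare multiciliated counts around week three, hoping for partial reversal.

Don't spend those columns on ACSS2 and acetate. That enzyme boosts overall acetyl-CoA, yet the pairing tends to suppress ciliation further when airway cells cannot export mitochondrial citrate. These expectations come from genetic depletion, so check your compound against an SLC25A1 knockdown before interpreting a failure.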